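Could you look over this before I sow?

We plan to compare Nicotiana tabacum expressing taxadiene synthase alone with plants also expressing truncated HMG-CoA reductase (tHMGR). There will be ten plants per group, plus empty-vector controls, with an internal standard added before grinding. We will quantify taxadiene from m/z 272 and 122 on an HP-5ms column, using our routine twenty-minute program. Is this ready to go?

**Reply**

Most people would worry about uneven extraction losses, but your early internal standard covers those. I am more concerned that identity rests on where something elutes. Different species can share a position, and the expected one usually gets the credit. A six-subunit protein, for example, can leave a sizing column where four subunits are expected, and falsely confirm a crystal structure.

Your booster acts on the whole host, so any similar metabolite that it raises would be read as extra taxadiene. In Nicotiana benthamiana, HMGR, and tHMGR most strongly, does raise a native compound that elutes just before taxadiene and shares m/z 272, 257, 122 and 107. For tobacco this is only a suspicion, but it is easily tested.

Add plants with tHMGR and no synthase, collect full scans, and trace m/z 218, 203, 175 and 147, which distinguish that compound. If the window is empty in those plants, and your product matches taxadiene's full spectrum, proceed. Otherwise, separate the peaks before quantifying.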